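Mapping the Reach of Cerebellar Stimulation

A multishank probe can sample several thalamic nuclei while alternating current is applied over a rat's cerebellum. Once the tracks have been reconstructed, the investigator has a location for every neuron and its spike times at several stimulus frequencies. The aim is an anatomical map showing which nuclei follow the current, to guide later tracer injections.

Most investigators would color each neuron by its phase-locking value, |mean(exp(iθ))|, where θ denotes spike phase. This can leave strongly driven nuclei blank, because thalamic neurons often fire at two phases half a cycle apart, especially at the most effective frequencies, and these contributions cancel. At every frequency, therefore, examine the phase histogram and also calculate |mean(exp(2iθ))|, which superimposes opposite peaks. Mark a neuron as responsive when the greater value exceeds a conservative 4.2/√N for N spikes. Before drawing boundaries, compare spike waveforms across phases, since stimulus artifacts can also produce paired peaks.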